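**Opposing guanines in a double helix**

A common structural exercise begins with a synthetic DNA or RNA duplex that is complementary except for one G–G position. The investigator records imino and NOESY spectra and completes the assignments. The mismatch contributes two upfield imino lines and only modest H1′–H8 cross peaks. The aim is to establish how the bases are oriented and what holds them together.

Such signals often come from a Hoogsteen pair whose members exchange syn and anti conformations. At any instant, the anti base donates imino and amino hydrogen bonds to its partner's O6 and N7, respectively. The carbonyl-bonded imino resonates upfield, as does the exposed syn imino, which can persist in cold, acidic solution. Counting lines therefore does not count bonds. Meanwhile, slow to intermediate exchange broadens the normally intense syn H1′–H8 peak, so routine distance calibration can wrongly make both bases anti.

Adopt the exchanging pair as the starting model, then stop the exchange to test it. Prepare a duplex with one of the two guanines methylated at N1. Unable to donate an imino bond, this residue is accommodated in the syn position. An aromatic carbon–proton spectrum should place its C8 some 4 ppm downfield of anti residues, and its H1′–H8 NOE should become strong.

Experience with this substitution is limited, so always compare against the parent duplex. Loss of the syn imino with little other change indicates that the methyl selected a state already present.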